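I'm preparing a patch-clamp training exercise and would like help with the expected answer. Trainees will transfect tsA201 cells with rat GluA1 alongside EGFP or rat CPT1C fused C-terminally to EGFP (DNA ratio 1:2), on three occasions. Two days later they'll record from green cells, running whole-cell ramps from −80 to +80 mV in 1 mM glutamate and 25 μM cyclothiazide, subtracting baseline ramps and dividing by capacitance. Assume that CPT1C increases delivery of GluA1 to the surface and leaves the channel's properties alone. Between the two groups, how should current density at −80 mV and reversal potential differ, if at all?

I start from the fact that whole-cell current is the product of channel number, open probability, single-channel conductance and driving force. If CPT1C changes only surface delivery, it scales the current–voltage curve without moving its zero crossing. Cyclothiazide suppresses desensitisation in both groups, and dividing by capacitance allows for cell size.

I do wonder whether the EGFP tag could produce a difference by itself. It would have to alter GluA1 expression or trafficking substantially, yet the controls also contain EGFP, which has no established affinity for AMPA receptors. Tethering it to an endoplasmic reticulum protein is not identical to expressing it free, but a tag is more likely to weaken its partner's activity than to mimic it. The membrane anchors of CPT1C are also near the N-terminus, away from the fusion. I see little reason to expect a tag artefact.

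I also consider series resistance, since these currents can be large. As a rough example, 1 nA through 5 MΩ uncompensated loses 5 mV of an 80 mV driving force. That would trim the larger responses slightly, but would neither reverse the difference nor shift the reversal potential appreciably.

My expected answer is therefore a larger inward current density at −80 mV, meaning more negative pA/pF, with CPT1C–EGFP. The assumption does not fix the size of the increase. Reversal potential should be the same in both groups, near 0 mV in standard solutions, and the curves should superimpose once normalised to their values at −80 mV.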